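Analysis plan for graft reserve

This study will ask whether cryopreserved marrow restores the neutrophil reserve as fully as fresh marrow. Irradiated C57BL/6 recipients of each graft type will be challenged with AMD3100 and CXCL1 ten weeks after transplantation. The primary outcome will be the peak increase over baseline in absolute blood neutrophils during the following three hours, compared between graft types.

The outcome will be measured after intraperitoneal AMD3100 at 5 mg/kg and, 20 minutes later, intravenous CXCL1 at 40 µg/kg. This sequence produces no overt harm, whereas concurrent dosing rapidly kills even wild-type controls and would leave no peak to analyze. Our own suspicion is that timing makes the difference. Because published experience is mixed across laboratories, a few spare chimeras will undergo the sequence first, under uninterrupted observation. If they stay healthy, we will challenge both graft groups on that schedule.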